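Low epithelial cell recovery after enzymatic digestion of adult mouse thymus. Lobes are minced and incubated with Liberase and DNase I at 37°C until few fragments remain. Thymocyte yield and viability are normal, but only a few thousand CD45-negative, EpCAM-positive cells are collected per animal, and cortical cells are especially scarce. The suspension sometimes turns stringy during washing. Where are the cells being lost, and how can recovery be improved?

Most are probably in the leftover fragments or trapped in the strings, which are DNA from dead cells. Thymocytes fall out easily, whereas epithelium is released last, so normal thymocyte yields say little about digestion.

- Finish the digestion. Use about 0.5 Wünsch units/ml Liberase TM or TH with 0.1 mg/ml DNase I for three 15-minute rounds, triturating gently with a wide-bore tip. Move each supernatant onto ice and add fresh enzyme until nothing remains.
- Prevent clumping. Wash in cold PBS with 2% serum and 2 to 5 mM EDTA, spinning at 300 to 400 g. Clear any strings before filtering through 100 µm mesh, using DNase in EDTA-free medium, since it needs magnesium and calcium.
- Widen the gates. Cortical cells are large and fall outside lymphocyte scatter and singlet gates. Some enclose thymocytes and appear CD45-positive.

To locate the loss, stain each fraction and the redigested filter residue from one thymus for CD45, EpCAM, Ly51, UEA-1 and viability, adding counting beads. If counts are good before sorting, deplete with CD45 beads to shorten the sort, use a 100 µm nozzle and collect into serum-coated tubes.

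Tens of thousands per young adult is a reasonable target. Even good digests recover only a small fraction of cortical cells, so pool mice for sorting and use sections to judge abundance.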